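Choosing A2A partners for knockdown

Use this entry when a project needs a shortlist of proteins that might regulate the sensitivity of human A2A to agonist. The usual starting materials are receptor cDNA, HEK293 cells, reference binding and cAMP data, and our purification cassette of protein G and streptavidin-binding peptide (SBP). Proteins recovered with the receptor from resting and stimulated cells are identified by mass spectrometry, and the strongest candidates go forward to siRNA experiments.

1. **Place the cassette at the N-terminus.** The shortlist depends on a bait that signals properly. Despite the tail's length, attaching this cassette there makes agonist about twentyfold less potent, probably by hindering Gs. The short N-terminus, which has no signal peptide, tolerates it.
2. **Keep the parts in order.** Use promoter, Kozak sequence, start codon, two protein G domains, TEV site, SBP and intact receptor with its native stop. SBP then survives cleavage for the second capture.
3. **Match expression.** Determine Kd and Bmax by antagonist saturation in about three stable clones and in untagged controls. Compare similar expressers, because receptor reserve hides weak coupling. Never approve a line on Kd, which remains normal in the defective C-terminal fusion.
4. **Approve lines on agonist potency.** Fit full CGS21680 cAMP curves and calculate EC50(tagged)/EC50(untagged). Require a value near one, relative to variation among clones, and a comparable maximum. One saturating dose can miss the loss.
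5. **Purify gently.** Solubilise membranes with 0.1–0.5% dodecyl maltoside at a detergent-to-protein mass ratio between 4:1 and 8:1. Clear the extract and bring it to 0.1–0.2%. Follow IgG capture with TEV cleavage, then streptavidin capture with biotin elution. A parallel untransfected preparation reveals proteins that stick regardless of receptor.
6. **Assess surface delivery before ranking.** Healthy lines still contain chaperone-bound receptor in the endoplasmic reticulum. Knocking down those chaperones could alter cAMP simply by changing receptor supply.
7. **Test candidates in untagged cells.** Favour proteins reproducibly above background that change with stimulation. Normal cAMP in the bait line does not guarantee normal phosphorylation, ubiquitination or internalisation.

This guidance rests on human A2A in HEK293 cells alone. Confirm it for orthologues, compare both placements for untested receptors, and redesign where the N-terminus is cleaved or binds ligand.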